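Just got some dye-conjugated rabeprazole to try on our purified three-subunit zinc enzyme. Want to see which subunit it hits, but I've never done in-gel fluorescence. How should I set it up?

Label the enzyme briefly with N-ethylmaleimide (NEM) present, run a nonreducing gel, and scan it before staining. Rabeprazole attaches through disulfides, so keep DTT, TCEP and mercaptoethanol out of everything. NEM caps free thiols that could strip the label or move it between subunits, while four-cysteine zinc sites can resist NEM and still capture probe.

Exchange the enzyme into 50 mM HEPES, 150 mM NaCl, pH 7.4, without EDTA. Pretreat for ten minutes with 0, 1, 10 or 50 mM fresh NEM and leave it in. Choose the lowest giving sharp, selective labelling, but keep the NEM-free lane, since your target could be a free cysteine or an easily alkylated zinc site.

Use 20 µL reactions containing 1 µM complex and 1, 3 or 10 µM freshly diluted probe, with DMSO at 2% or less. Incubate in the dark at room temperature for 2 and 10 minutes. Include controls with no probe, with 100 µM unlabelled rabeprazole added first, and with 2.5 mM EDTA plus 1% SDS during NEM pretreatment.

Add nonreducing sample buffer containing 20 mM NEM, and load 1 to 2 µg without heating. Run the dye front off to clear free probe, rinse in water, and scan in your dye's channel without saturating the bands. Then stain with Coomassie and overlay the images. Dilute the prestained ladder and leave an empty lane beside it, as it can fluoresce brightly and may contain reductant.

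Your best candidate is the subunit that labels earliest, at the lowest dose, and is competed by rabeprazole. If everything lights up, reduce the dose and time. If nothing does, try pH 6.5 without NEM to speed activation and confirm that the probe works.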